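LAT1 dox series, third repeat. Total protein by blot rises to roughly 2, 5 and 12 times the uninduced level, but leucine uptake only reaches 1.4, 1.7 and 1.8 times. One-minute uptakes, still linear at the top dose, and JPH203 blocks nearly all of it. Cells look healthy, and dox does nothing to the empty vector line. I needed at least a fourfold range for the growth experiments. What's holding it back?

Most likely you have run out of 4F2hc (CD98hc, SLC3A2). LAT1 needs this partner to reach the plasma membrane, so once the endogenous supply is used up, extra LAT1 adds to the blot without adding transport. Express SLC3A2 constitutively in the inducible line and repeat the dox series. A transient transfection at zero and top dox would give you a quick first answer.

To confirm it, run surface biotinylation across the doses, with a cytosolic protein as a leakage control. Surface LAT1 that plateaus alongside uptake points to trafficking. A non-reducing blot also helps, since the disulfide-linked heterodimer runs at roughly 120 to 130 kDa and unpaired LAT1 at about 35 to 40 kDa.

If surface LAT1 keeps rising, the next suspect is the supply of intracellular exchange substrates, because LAT1 exports one amino acid for each it imports. Shorten any amino acid-free preincubation, or preload with 1 to 2 mM glutamine or histidine for 30 minutes, wash quickly and assay at once. A wider range after preloading would support that explanation.

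Your baseline may also be too high for a fourfold range, through endogenous LAT1 or promoter leak. Compare uninduced cells with the empty vector line, and switch to tetracycline-free serum if their uptake is higher. If the two match, the most dependable fallback is to knock out endogenous SLC7A5 and induce a guide-resistant copy, which extends the range downwards. Keep dox on while deriving those cells, as they may grow poorly without LAT1, then titrate finely at the low end. For a quicker option, graded JPH203 will give you a range in the existing line, provided you calibrate it in your growth medium.

For the growth experiments, bring leucine and the other large neutral amino acids down towards plasma levels. DMEM contains 0.8 mM leucine against roughly 0.1 to 0.15 mM in plasma, and that excess can hide real differences in transport capacity.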